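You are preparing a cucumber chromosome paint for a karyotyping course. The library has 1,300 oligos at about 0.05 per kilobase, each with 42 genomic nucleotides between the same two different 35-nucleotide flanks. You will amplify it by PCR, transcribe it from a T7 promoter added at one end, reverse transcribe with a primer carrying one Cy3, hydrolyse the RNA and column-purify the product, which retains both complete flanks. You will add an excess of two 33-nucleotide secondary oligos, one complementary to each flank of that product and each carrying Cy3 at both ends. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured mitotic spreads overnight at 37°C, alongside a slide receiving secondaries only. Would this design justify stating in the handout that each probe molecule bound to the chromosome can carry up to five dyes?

One dye on the primer and two on each of two secondaries make five, provided that both flanks are present and available. The primer becomes the 5′ end of the DNA product, so its Cy3 stays when the RNA is hydrolysed. Both flanks are retained, and the secondaries are complementary to that product, so the strand orientation is right. The 42 genomic nucleotides pair with the chromosome, leaving each 35-nucleotide flank room for its 33-nucleotide partner.

Could something else occupy those sites or use up the secondaries? The complementary RNA has been destroyed, and the flanks differ, so the secondaries do not compete for one site. Any primer surviving the column could bind one of them, but a small carryover would do little when they are supplied in surplus. Denaturing everything together is harmless, since the pairs form on cooling. Even at ten nanomolar, short complementary oligos find each other within minutes to an hour, and these have all night.

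I also expect them to stay paired. A 33-base-pair duplex of ordinary composition melts at roughly 45 to 50°C in a typical mixture of 50% formamide and 2× SSC, above the hybridization temperature. Some secondaries may leave during washing, and some will lack a working dye, but the words “up to” allow for both.

Brightness is less certain than the count. One secondary will put a Cy3 close to the primer's dye, where the two may partly quench each other, so five dyes need not give five times the light. Likewise, not all 1,300 probes, spread over about 26 megabases, will find their targets. Neither changes what one bound molecule can carry. The slide with secondaries alone will show whether they stain the spreads independently, and although it cannot count dyes, the handout claims only a capacity that follows from the construction.

I am confident that the design supports the statement. I would keep the protocol and write that each bound probe can carry up to five dyes, one from its primer and four from its secondaries.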